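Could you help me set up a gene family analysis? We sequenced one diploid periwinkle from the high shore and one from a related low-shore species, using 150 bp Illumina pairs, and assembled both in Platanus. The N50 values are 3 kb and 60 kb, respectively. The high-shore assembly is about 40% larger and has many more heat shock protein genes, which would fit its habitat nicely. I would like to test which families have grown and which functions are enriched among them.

First map each snail's reads to its own assembly, remove duplicates, call variants, and measure depth and SNPs per base. Compare these with heterozygosity from the raw k-mer spectrum and with mapped bases divided by the k-mer haploid size. If the larger assembly falls short on both, its extra genes may be alleles on separate contigs. Shattered heterozygous assemblies can gain about half in length while missing real sequence, and a family test would read that as evolution.

Next, rebuild both with neighboring k-mer steps, since even Platanus can fail abruptly. Good settings are poorly established, so choose contiguous builds that agree with your k-mer estimates. Trimming away small contigs is no cure.

Then match heat shock regions between each snail's builds at 98% identity, counting each base of the best build once. Relax to about 80% to find merged paralogs. Longer, shallower, less heterozygous regions suggest artificial expansion, and the opposite suggests collapse. Shallower but more heterozygous regions may involve both, so inspect repeats.

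Finally, test enrichment between builds of the same reads, with a common 1 kb cutoff and false-discovery correction. Anything significant is technical, so treat those functions cautiously when you compare the two species' best builds.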